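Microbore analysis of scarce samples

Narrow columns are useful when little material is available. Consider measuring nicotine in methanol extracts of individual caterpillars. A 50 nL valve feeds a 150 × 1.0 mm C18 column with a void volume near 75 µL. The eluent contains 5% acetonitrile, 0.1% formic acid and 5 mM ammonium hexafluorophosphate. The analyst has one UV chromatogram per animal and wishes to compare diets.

The low concentration of hexafluorophosphate, the chaotropic counterion responsible for retention, makes this system vulnerable to its sample solvent. Ordinary volume rules are too generous here: methanolic plugs smaller than a thousandth of the void volume can yield misshapen peaks that differ on reinjection.

Use about 20 mM salt and, where possible, make up extracts in mobile phase. Otherwise, try half the injection volume. Because the cause and the threshold remain unsettled, verify the chosen conditions by overlaying about six runs of the richest extract and comparing their shapes.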